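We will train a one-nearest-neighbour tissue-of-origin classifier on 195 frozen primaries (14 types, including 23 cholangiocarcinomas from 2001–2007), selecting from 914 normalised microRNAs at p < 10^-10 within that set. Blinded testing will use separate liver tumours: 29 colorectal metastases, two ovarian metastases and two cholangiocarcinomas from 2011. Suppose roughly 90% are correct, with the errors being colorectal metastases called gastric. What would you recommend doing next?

Overfitting is the first consideration, with 914 candidates and only 195 tumours. However, the threshold admits roughly 10^-7 chance features, and selection never sees the test samples. Dependence on the cholangiocarcinoma split is also a minor concern: 23 examples exceed the class average of about 14, and both later cases were correctly called. Those two contribute only six percentage points to overall accuracy, and none of the errors.

The tighter limit is test composition. About 30 of 33 calls are correct, whereas calling everything colorectal would score 29. The classifier does show real discrimination by identifying all four other tumours while choosing among 14 types, but two successes out of two give a 95% lower confidence limit of only about 16%. Roughly three colorectal cases called gastric is plausible overlap between related epithelia.

The next step is to freeze the classifier and validate it on a larger, independent, more balanced set of liver tumours. Roughly 30–50 per important class would estimate sensitivity to about ten percentage points. Prioritise cholangiocarcinomas and gastric and pancreatic metastases, using routine biopsy material if that is the intended application. Meanwhile, treat gastric calls as possibly colorectal and resolve them with immunohistochemistry and clinical findings.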